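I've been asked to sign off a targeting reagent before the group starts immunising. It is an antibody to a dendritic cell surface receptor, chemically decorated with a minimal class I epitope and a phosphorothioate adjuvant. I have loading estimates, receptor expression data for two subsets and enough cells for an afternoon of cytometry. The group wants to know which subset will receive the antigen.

Normally I would predict delivery from receptor expression and confirm it against a plain isotype, but that assumes only the antibody binds. A coupled minimal epitope can anchor the reagent to receptor-negative dendritic cells, even on ice, and blocking the receptor won't prevent it. The adjuvant offers another anchor.

So I need an isotype with comparable cargo, and a dose below saturation, probably around 30 nM. What matters most is challenging each anchor. I'll give cells a 15-minute head start with unlabelled antibody at 100 µg/ml, unbiotinylated epitope at 15 µM or non-stimulatory phosphorothioate oligonucleotide at 5 µM. I'll combine them too, in case adjuvant binding hides the peptide's contribution. Each subset's medians go into (unblocked − blocked)/(unblocked − background).

I shouldn't presume our epitope binds, since the precedent is a single peptide in mice. If free epitope does cut staining, I'll propose fusing the full antigen genetically, or extending the peptide, and retest with adjuvant attached. Either way, uptake and priming still need comparing with the loaded isotype in animals.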